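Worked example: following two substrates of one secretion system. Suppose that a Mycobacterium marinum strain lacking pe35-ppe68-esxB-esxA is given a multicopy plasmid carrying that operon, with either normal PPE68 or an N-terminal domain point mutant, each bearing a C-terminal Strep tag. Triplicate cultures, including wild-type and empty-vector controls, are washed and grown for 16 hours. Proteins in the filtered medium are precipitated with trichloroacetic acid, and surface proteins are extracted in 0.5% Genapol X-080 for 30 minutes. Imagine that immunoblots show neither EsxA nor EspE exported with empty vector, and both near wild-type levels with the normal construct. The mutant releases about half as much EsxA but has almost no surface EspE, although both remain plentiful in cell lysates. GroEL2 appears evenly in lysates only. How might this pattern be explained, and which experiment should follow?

Start with the controls. GroEL2 stays in the lysates, so cell breakage is not supplying the exported proteins, and its even signal indicates comparable amounts of cells. The normal operon restores both substrates, so the plasmid works. Missing EsxA in the empty-vector strain tells us little, because its gene is deleted, but missing surface EspE shows that EspE depends on this operon.

Could multicopy expression have created the difference? Both constructs share the same vector, and the normal one gives nearly wild-type export, so extra copies alone cannot explain it. Both substrates also remain plentiful inside the mutant, placing the defect after their synthesis.

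The two substrates were measured in different fractions, however. Surface EspE reflects both export and retention, so the existing filtrate samples should be probed for it. Abundant EspE there would indicate shedding, while its absence would support an export defect. Such a defect could arise because the mutation disrupts a contact that EspE particularly needs, or because it lowers the amount of functional PPE68 and EspE is more sensitive to that shortage.

The likeliest explanation is that the two substrates depend unequally on PPE68, with the mutant retaining enough function for substantial EsxA export but too little to deliver EspE. Next, blot all three fractions for EspE and the Strep tag. If PPE68 is stable and EspE is not shed, compare Strep pull-downs of normal and mutant PPE68 to identify lost partners.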